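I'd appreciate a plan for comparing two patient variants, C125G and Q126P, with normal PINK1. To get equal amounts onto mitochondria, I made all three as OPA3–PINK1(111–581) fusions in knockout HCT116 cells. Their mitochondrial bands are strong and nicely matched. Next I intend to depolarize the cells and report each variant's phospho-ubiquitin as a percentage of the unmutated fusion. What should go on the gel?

The OPA3 anchor is on your reference construct too, so your denominator may be indistinguishable from background. Although such fusions reportedly recruit Parkin, they can accumulate with no detectable ubiquitin or Parkin phosphorylation, even in depolarized cells. Bypassing TOM is the probable reason. Your variants impair TOM association and lie in the predicted helix, starting at Ile111, that contacts the C-terminal extension, so this design could hide their effect.

1. Rebuild both variants in full-length PINK1 and express them at controlled levels beside wild type and D384A.
2. Keep the unmutated anchored line and add HSP60-targeted 111–581. Anchor results are sparse and inconsistent across labs, and this pair checks them in your cells.
3. Apply vehicle or 10 µM CCCP for three hours, verifying OPA1 cleavage after treatment and PINK1 cleavage at baseline.
4. Measure mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin. Normalize each to mitochondrial loading, then to depolarized full-length wild type.
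5. If all three fall, use blue native PAGE. Greater loss of the roughly 700 kDa PINK1–TOM complex than with D384A supports an interface defect.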